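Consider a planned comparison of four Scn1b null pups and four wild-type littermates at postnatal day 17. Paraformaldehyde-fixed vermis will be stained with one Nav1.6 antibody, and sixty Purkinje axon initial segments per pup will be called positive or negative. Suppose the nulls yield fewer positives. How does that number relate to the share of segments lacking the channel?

Equating negative with empty would overstate the loss. At this age, glyoxal fixation and a suitable antibody reveal Nav1.6 in nearly all Purkinje segments of both genotypes.

Write the signal above background roughly as S = eN, where N is channel amount and e is detection efficiency. A segment counts as positive when S exceeds a threshold T, so the positive fraction is the share with N > T/e.

A low count could therefore reflect small e, through masking or a weak antibody, or smaller N in the nulls. Raising e lowers the cutoff until both fractions approach one, even when amounts differ. We must therefore vary e and measure S itself.

Cross the two fixatives with two antibodies, trying glyoxal with the alternative first. Use at least three pups per genotype in each fixative and one landmark, such as the Kv1.2-positive pinceau, confirmed in both genotypes. Score fraction and unsaturated intensity blind, per pup.

Equal fractions with dimmer nulls mean reduced signal. A gap persisting under a second protocol that labels nearly every control segment would persuade me of the deficit. Short of that, I would not report loss.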